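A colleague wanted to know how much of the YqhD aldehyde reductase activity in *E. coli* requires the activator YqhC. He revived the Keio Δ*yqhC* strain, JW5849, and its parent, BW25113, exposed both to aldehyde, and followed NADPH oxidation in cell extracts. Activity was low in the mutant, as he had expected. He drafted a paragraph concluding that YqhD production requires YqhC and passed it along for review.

A knockout's phenotype reflects all the DNA removed, whatever its label says. JW5849 also lacks the beginning of *yqhD*, so its activity would be low even if YqhC did nothing. The conclusion may be qualitatively right, but this strain cannot support it.

He should place the construction primers' homology arms on the BW25113 genome and compare the intervening DNA with the current annotation. The existing data should then be described as a combined disruption. Removing the cassette will repair nothing.

Next, he needs a deletion inside *yqhC* that spares *yqhD* and the intergenic region, with both junctions sequenced. He should assay it beside the parent, Δ*yqhD*, a knockout of the co-regulated *dkgA*, and an unrelated strain carrying the same cassette.

The dependent fraction is (parent − new Δ*yqhC*) / (parent − Δ*yqhD*). If losing YqhC also changes other reductases, a double mutant must supply that strain's background. Plasmid-borne *yqhC* should rescue only the rebuilt deletion. The size of the original error is unknown until he makes these measurements.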